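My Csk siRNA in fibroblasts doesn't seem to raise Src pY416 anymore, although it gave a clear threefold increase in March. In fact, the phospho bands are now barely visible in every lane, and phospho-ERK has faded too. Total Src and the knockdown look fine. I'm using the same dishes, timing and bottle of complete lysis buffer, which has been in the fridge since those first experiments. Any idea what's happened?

The phosphatase inhibitors in that bottle have most likely gone off. Complete lysis buffer does not keep reliably for months in the fridge, and phosphatases can strip proteins within minutes of lysis. That would explain why two unrelated phospho signals have faded while total Src and the knockdown look normal.

Make new base buffer and add inhibitors just before use: 1 mM activated sodium orthovanadate, 10 to 20 mM NaF, 10 mM beta-glycerophosphate and protease inhibitors. A fresh commercial cocktail is fine if it covers tyrosine phosphatases, which matter most for pY416. To activate vanadate, adjust the stock to pH 10, boil until colorless, cool and repeat until the pH holds, then freeze in single-use aliquots. Rinse the cells quickly in cold PBS, lyse on ice, spin cold and heat in sample buffer promptly.

To confirm it, lyse matched control and Csk siRNA dishes in old buffer, fresh buffer and hot SDS sample buffer, and run them on one gel. If the last two restore the bands, you have your answer. If only SDS works, your inhibitor stocks or handling still need attention. Include a March sample if you have one frozen in sample buffer, or cells treated with fresh 100 µM pervanadate for ten minutes as a strong positive control.

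If even that control is faint, look at what the two phospho blots share. Replace reused antibody dilutions, use 5% BSA in TBST instead of milk, and try fresh secondary and ECL, especially if both phospho antibodies are rabbit and your total Src is mouse. If the control is strong but the SDS samples remain weak, check for a changed serum lot, test for mycoplasma and thaw earlier cells.

Recent lysates made in the old buffer should still be usable for documenting the knockdown, but adding inhibitors now will not restore lost phosphate, so plan to repeat those phospho measurements.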